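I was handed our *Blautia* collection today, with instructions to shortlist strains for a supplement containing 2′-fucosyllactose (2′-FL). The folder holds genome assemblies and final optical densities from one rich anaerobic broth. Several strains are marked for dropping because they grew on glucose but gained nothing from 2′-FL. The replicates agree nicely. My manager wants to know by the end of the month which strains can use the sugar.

I can't drop them yet. Some clostridia gain nothing from 2′-FL in Reinforced Clostridial Medium but consume it in yeast-Casitone medium. That evidence is thin and may not extend to *Blautia*, so I need to check directly. Glucose doesn't reassure me, since it needs no fucosidase, and all my replicates share one broth.

I'll run the original broth beside yeast-Casitone for 48 hours with 1% 2′-FL. Each gets no-sugar, glucose and uninoculated controls, plus a known user. I'll compare curve areas and acids with the matching no-sugar cultures, then run every supernatant on thin-layer plates beside 2′-FL, lactose and fucose. If both products accumulate, I've shown only cleavage.

What about strains that stay negative but carry a GH95 fucosidase? Before mixing a third broth, I'll look for a signal peptide and for a fucosyllactose transporter, binding protein included. Either would make another medium worthwhile. Without them, the enzyme probably never meets the sugar.

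I'll shortlist anything showing sugar loss with extra growth or acid, naming the medium. Until then, the marked strains are undetermined.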